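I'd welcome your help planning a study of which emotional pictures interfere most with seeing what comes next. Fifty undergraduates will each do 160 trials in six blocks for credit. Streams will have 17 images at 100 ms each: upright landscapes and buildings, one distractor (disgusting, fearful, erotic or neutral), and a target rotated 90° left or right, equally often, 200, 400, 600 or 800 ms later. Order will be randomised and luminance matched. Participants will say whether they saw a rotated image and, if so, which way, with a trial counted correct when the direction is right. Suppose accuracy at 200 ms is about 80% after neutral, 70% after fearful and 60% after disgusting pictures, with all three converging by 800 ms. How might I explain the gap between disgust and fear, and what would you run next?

Consider what a participant experiences. Landscapes flick past, something revolting appears, and two frames later the target arrives and is immediately masked. If attention is still occupied, the target fades before it can be consolidated. By 800 ms attention is free again. Although the report comes later, the target probes the disruption while it is happening.

Over the following minutes, she may habituate or stay uneasy from an earlier picture. With randomised order, lingering mood falls on all categories alike, and habituation should mostly shrink the effects. Fear would have to habituate much faster than disgust to create your gap, which comparing early and late blocks would reveal.

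She might also say "no" after a disgusting picture despite having glimpsed the target. To explain the whole gap, she would need to withhold an otherwise correct answer on an extra one in ten trials, and only at short lags. Some caution is plausible, but convergence at 800 ms argues against general reluctance, and reduced confidence at 200 ms probably reflects poorer perception anyway.

Finally, your disgusting pictures could be more arousing or visually distinctive than your fearful ones, since luminance matching controls neither. That could contribute appreciably, so collect ratings and check that the gap holds across individual pictures.

I would read the result as stronger transient capture of attention by these disgusting pictures, costing 20 points against 10 for fear. One plausible explanation is that possible contamination invites close inspection, whereas danger prompts rapid scanning of the surroundings, though your data would not establish that. Next, I would use new pictures matched on arousal, unpleasantness and complexity, require a direction response on every trial, and sample lags from 100 to 600 ms. A larger initial deficit would favour stronger capture, while equal initial deficits followed by slower recovery after disgust would favour delayed disengagement.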